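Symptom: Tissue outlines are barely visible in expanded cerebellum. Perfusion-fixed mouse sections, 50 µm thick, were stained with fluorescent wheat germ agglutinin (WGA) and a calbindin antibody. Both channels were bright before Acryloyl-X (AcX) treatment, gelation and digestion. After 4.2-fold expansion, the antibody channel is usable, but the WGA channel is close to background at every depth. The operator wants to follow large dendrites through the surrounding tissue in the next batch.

Likely cause: The lectin was never adequately attached to the gel. AcX couples through amines, and WGA carries few lysines, so much of it can leave during digestion and washing. Antibodies generally anchor well enough, and their roughly 50% retention is no guide to this channel. A heavier stain or longer exposure does not repair the attachment.

Confirmation: Swelling alone lowers mean intensity by 4.2³, or about 74-fold. The full multiplier is R/74, where R is the retained fraction. To estimate R, image one anatomical volume before and after expansion at matched settings, subtract background, and divide the later integrated signal by the earlier one. Do not apply the volume correction to these totals.

Remedy: Start again with fresh sections, since the replacement anchor must be present when the gel sets. The quantities given have not been validated and may need adjusting.

1. After mild permeabilization, label overnight or longer with biotinylated WGA at 5–20 µg/mL. Perform the calbindin staining as before and rinse extensively.
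2. Leave the sections overnight in acrylamide-modified streptavidin at 10–20 µg/mL, then rinse. This is the essential change, because the streptavidin copolymerizes and records where the WGA was.
3. Carry out AcX treatment, gelation and digestion.
4. Rinse away the protease and soak overnight in about 1 µM biotin-coupled fluorophore.
5. Wash, expand and set the exposure on the resulting gel.

Verification: Reports from other laboratories are mixed, so compare the first new gel with a directly labeled neighbor. Also process a section with WGA omitted to expose endogenous biotin and nonspecific binding.

If signal remains weak: For a dark center with bright surfaces, cut thinner or extend the incubations. For weakness throughout, make sure no free biotin reached the streptavidin, and test whether briefer digestion preserves more binding.

Limits: Labeling will be somewhat less dense than in unexpanded tissue. Large dendrites are a realistic target, while the finest axons are not.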